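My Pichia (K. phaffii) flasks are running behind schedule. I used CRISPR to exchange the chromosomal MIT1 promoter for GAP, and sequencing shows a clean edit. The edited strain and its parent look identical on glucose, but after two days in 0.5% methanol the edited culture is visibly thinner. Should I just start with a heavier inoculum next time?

More cells will not fix the likely cause, which is too little Mit1. Your lone GAP-driven gene falls short of the methanol-induced native level, weakening AOX1 and DAS expression and delaying formaldehyde removal.

Make verified two- and three-copy derivatives. Run them beside your current strain and a native-promoter control, measuring MIT1, AOX1 and DAS RNA hourly from zero to four hours. Record density and formaldehyde in the medium over several days, and take the fewest copies that match the control on both. Recovered growth will not mean recovered sensitivity to methanol concentration. For that, restore the original promoter.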